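A promoter reporter is meant to show which cells switch on a gene. In roots, however, some mCherry intended for an internal compartment stays free and slips into adjoining cells. They light up faintly, and the map of expression spreads beyond its true boundary.

Stem PCR is meant to reveal which grafted citrus shoots support greening bacteria. It can also flag shoots with clean leaves and non-infectious wood, probably because it detects bacteria, including dead ones, imported from the infected rootstock. Neither method, read simply, distinguishes material that belongs from material that has arrived.

**Exercise**

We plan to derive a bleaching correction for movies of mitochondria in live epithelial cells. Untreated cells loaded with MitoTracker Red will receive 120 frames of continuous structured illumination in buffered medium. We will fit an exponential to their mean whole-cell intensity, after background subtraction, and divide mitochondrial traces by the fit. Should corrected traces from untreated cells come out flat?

**Solution**

The correction lets a broad region speak for a small source. Whenever a marker survives leaving its source, the broad reading includes the departed material and makes the source look better supplied than it is.

Mitochondria are the equivalent of the expressing cells or the rootstock. The recipient is the endoplasmic reticulum, where MitoTracker Red continues to fluoresce after light damage releases it. The whole-cell curve will fall too slowly and may begin with a rise that no simple decay fits. Expect corrected traces to sag, inviting a false claim of spontaneous mitochondrial decline. Dyes ranked on such curves can also change places.

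Instead, generate a mitochondrial mask at each time point and show its intensity next to the whole-cell trace. Quantify leakage by the outside-to-inside ratio, and swelling by full width at half maximum. Report the masked curve as usable signal, since it combines bleaching, leakage and dilution. For photochemical bleaching alone, measure immobilised dye.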